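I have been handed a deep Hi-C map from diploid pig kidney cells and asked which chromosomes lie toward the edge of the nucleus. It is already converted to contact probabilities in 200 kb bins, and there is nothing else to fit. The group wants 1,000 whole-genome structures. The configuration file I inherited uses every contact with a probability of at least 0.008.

First I'll lower the final interchromosomal cutoff to about 0.002, approaching it in stages and setting the intrachromosomal one separately. That keeps contacts found in just two of my thousand structures. They look negligible, but there are so many that together they position the chromosomes. At 0.008 I could satisfy every restraint and still get the radial order wrong. The value rests on idealized fibroblast simulations, so for these cells I'll check whether profiles move more between my last cutoffs than between independent runs, and ask for imaging as an outside test.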